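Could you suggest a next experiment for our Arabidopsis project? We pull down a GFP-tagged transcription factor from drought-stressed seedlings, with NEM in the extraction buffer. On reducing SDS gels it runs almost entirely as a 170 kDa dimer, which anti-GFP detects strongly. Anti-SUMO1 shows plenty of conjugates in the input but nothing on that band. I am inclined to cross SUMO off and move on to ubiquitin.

Test the separated subunits first. A dimer that survives SDS can keep SUMO hidden on the membrane while GFP stays detectable. Give portions of your beads prolonged incubation in reducing 2× SDS loading buffer. No universal condition is established, so try 5–60 minutes at 95°C and choose the mildest treatment that turns nearly all dimer into monomer. Probe that sample beside your usual preparation, looking for a new GFP-positive, SUMO-positive band about 15–20 kDa above the monomer. A blank is informative only if monomer accumulated and your SUMO-positive control worked.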